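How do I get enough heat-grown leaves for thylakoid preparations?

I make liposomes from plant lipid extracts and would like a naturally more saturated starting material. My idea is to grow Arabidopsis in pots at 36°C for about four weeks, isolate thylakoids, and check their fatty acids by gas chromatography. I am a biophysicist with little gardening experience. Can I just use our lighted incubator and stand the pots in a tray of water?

You can if the incubator holds at least 80% relative humidity while hot. That is the condition to secure whenever potted Arabidopsis spends weeks above roughly 32°C. A water tray does not guarantee it, and wet soil cannot be trusted to compensate. Hot, drier air probably draws water from seedlings faster than their roots deliver it. They may stop growing or die at a temperature they could otherwise handle.

Run the incubator at 36°C with a humidity logger where the leaves will be. If necessary, use a humidifier or vented propagator covers, and confirm that the plants' air is still at 36°C, since that is about their ceiling. Start seedlings at 17°C for a week, then keep them hot and humid for 25–30 days before harvesting. Raise seed stock somewhere cool, because these plants will be sterile.

Test a small batch first and look for steady leaf production, as the 80% figure has little formal testing behind it. If you switch to spinach or peas for more tissue, do not assume these settings carry over.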